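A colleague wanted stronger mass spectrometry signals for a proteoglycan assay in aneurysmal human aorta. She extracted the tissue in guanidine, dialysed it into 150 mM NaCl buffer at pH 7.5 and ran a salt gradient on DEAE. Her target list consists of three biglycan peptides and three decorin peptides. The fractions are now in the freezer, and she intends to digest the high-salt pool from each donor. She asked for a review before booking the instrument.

The high-salt peak from DEAE collects molecules that carry glycosaminoglycan chains, so a peptide benefits only if it sits on such a molecule. This causes trouble for versican and aggrecan in remodelled aorta. Proteases release their N-terminal G1 domains as fragments without chains, these elute early, and G1 peptides end up weaker in the high-salt pool than in the starting extract.

Her targets, however, are all from biglycan and decorin. Neither has a G1 domain, and both favour the high-salt peak in this tissue. She can expect gains of roughly five- to tenfold, sometimes more. Her plan is sound, and she should finish it as intended.

1. Read the absorbance of the fractions at 280 nm, and measure their glycosaminoglycan content with dimethylmethylene blue. Together these readings locate the late peak, usually at about 650–900 mM NaCl.
2. Pool that peak by the same criteria for every donor, so that differences in pooling do not look like differences between patients.
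3. Desalt the pools and measure their protein content. Deglycosylate and trypsinise them all under identical conditions.
4. Inject equal amounts of peptide and measure the six targets. Check for interfering signals as in any assay, since the pool will still contain many other proteins.
5. Confirm that the three peptides from each protein follow the same pattern across donors, and report the values as biglycan and decorin in the high-salt fraction.

The exact gain will depend on the peptide and the preparation, but nothing on her list calls for moving the assay to the unfractionated extract or an earlier fraction. She can book the instrument.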